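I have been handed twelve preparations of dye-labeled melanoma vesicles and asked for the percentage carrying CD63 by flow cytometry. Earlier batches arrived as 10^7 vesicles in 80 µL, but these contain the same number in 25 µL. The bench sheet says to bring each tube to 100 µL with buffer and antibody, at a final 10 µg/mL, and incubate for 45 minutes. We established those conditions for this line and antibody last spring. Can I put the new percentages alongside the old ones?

The 25 µL makes me pause. Staining the same number of vesicles in a quarter of the volume can cut CD63 positivity about fourfold while sparing CD81 and CD9, and doubling the antibody concentration may not restore it. If we were doing that, I would test volume and vesicle input for each marker.

But 25 µL is only what arrives in the tube. The antibody still meets 10^7 vesicles in 100 µL at 10 µg/mL, exactly as before. I will follow the sheet, gate against the matched isotype, and compare the batches directly.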